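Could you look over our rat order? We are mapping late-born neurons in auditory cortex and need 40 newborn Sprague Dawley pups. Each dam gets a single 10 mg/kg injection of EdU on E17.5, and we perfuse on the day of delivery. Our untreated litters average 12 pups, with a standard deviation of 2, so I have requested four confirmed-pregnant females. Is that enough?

Yes, go ahead with four. Untreated averages can overstate the number of newborns when dams receive more than roughly 25 mg/kg EdU and carry to term. You are giving 10 mg/kg once, which has little effect on litter size and remains readily detectable, so your colony figures apply. Allowing for ordinary variation, four litters give roughly 95% assurance of 4 × 12 − 1.645 × 2 × √4, or about 41 pups. That covers your 40. Keep the dose and record births as you normally would.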